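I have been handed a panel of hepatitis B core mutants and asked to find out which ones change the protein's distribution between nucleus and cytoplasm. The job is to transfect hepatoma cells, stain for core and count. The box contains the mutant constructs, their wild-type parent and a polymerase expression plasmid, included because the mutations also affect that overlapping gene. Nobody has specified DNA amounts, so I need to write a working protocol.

The polymerase plasmid is what catches my eye, because it can shift the very thing I am scoring. Extra polymerase tends to hold core in the cytoplasm. If I used 1:1 or 1:3 to ensure complementation, I could miss a subtle nuclear mutant.

First, and most importantly, I will keep polymerase to core below 1:5 by mass. With total DNA T and ratio r, polymerase is T × r/(1 + r), so my ceiling is T/6. For 2,000 ng, that is 333 ng. I will start every construct at 1,750 ng with 250 ng polymerase.

Second, I will check that dose. The limit comes from one construct in Huh7 cells, with no published dose-response curve, and my promoter may be stronger. I will hold a nuclear mutant constant and add 0, 60, 125 or 250 ng polymerase, topping up with empty vector. If nuclear signal drops with dose, I will go lower.

Third, I need my own wild-type baseline across a few doses and times. Wild type can be substantially nuclear at 24–48 hours or at low doses. Every comparison will share dose, time point and antibody, with a Western blot to check comparable expression. I will also note whether the constructs make large envelope protein, which can retain core too.

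Fourth, I will run the mutants alone, with low polymerase and, if we have one, with a core-deficient helper. I expect the most nuclear signal without helper. I will trust shifts that agree in direction, even if their sizes differ.

Fifth, I will have the slides coded and sort about 500 core-positive cells per sample into mainly nuclear, mainly cytoplasmic or mixed, in three independent experiments.

Finally, I will confirm shifts by fractionation and blotting, allowing that this may be less sensitive. I will call no mutant cytoplasmic unless it stays that way without added polymerase.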